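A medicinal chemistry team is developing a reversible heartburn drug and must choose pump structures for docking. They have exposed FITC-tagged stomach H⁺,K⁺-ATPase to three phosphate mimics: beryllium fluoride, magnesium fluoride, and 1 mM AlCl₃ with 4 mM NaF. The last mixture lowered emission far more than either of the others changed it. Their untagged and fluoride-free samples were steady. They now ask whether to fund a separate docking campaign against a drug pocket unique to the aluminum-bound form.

**1. Do these traces justify the extra campaign?**

They do not. That aluminum mixture produces strong, apparently nonspecific FITC quenching, so its deep drop is no evidence of a unique form. The steady samples offer no reassurance, as neither held the tag and aluminum fluoride at once. The chemistry is unsettled, but the team can look for interference by adding the whole mixture to denatured tagged membranes at constant pH.

**2. What can fluorescence contribute to choosing a template?**

It can classify the other two mimics. The team should prepare authentic E2P with 5 mM each of MgCl₂ and phosphate, then compute 100 × (plateau − baseline)/baseline for every retained trace. E2P and beryllium fluoride should both gain a little under 10%, while magnesium fluoride should lose about as much. This describes the cytoplasmic domains and leaves luminal access undetermined.

**3. What should decide the funding?**

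The team should compare radiolabeled antagonist binding across the trapped states, or compare their structures. Neither relies on dye brightness. A separate campaign makes sense if that evidence points to a different pocket.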